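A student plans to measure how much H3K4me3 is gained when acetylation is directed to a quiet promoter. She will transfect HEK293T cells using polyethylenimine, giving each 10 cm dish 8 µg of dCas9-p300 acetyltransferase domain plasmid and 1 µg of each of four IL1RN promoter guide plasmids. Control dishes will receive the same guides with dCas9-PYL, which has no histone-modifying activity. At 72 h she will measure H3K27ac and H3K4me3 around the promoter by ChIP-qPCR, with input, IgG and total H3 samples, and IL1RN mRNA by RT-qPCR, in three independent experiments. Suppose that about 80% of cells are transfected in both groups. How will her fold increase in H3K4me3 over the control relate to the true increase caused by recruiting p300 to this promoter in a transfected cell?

Her fold increase will modestly underestimate the true one, capturing about 80% of the gain above baseline.

ChIP pools chromatin from the whole dish, and the untransfected 20% of cells contribute only baseline H3K4me3. If that baseline matches the control and the true increase is F-fold, she will measure roughly 0.2 + 0.8F. A true fivefold increase would read as about 4.2-fold, and a tenfold increase as about 8.2-fold. Equal transfection in both groups does not cancel this dilution, because only the p300 cells gain the mark.

The dCas9-PYL control accounts for transfection and dCas9 binding, while total H3 corrects for nucleosome loss. After subtracting IgG background, she can estimate F as (measured fold − 0.2)/0.8.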